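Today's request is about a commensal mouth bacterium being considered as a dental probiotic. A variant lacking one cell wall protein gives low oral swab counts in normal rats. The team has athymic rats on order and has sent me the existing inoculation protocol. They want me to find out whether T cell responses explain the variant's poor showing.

I need several doses in the athymic rats. At the protocol dose, a permissive host could let a weak colonizer catch up, and I would wrongly credit T cells with the whole defect. That isn't established for this organism, so I'll check both strains at full strength, one tenth and one hundredth. If they separate where the parent still colonizes reliably and is easily measured, I'll confirm in new rats that part of the defect is independent of T cells. A tie at full strength alone settles nothing.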